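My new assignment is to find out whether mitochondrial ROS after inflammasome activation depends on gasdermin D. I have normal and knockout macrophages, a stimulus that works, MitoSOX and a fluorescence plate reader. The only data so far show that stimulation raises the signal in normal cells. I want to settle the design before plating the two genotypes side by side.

The gene I'm removing also determines whether cells burst. That makes a simple comparison unfair, because the reader sums whatever remains. Normal cells could make twice the ROS, lose half their number and look just like knockouts.

I need working pores without rupture, and glycine offers that combination.

First, I'll lay out eight groups, crossing genotype, stimulation and glycine. The glycine groups get 5 mM an hour before the stimulus. I must also supplement their dye, wash and imaging solutions so that protection doesn't lapse.

Next comes the check that everything depends on. At six hours, before staining, I'll take supernatants for LDH and work out percent release: 100 × (sample − unstimulated)/(fully lysed − unstimulated). That means reserving wells for complete lysis. I want glycine to pull normal cells down to about the knockout value. If a gap remains, I'll stop sooner or stimulate less. SYTOX would tell me nothing about protection, since it gets through the pores anyway.

Then I'll load 2 µM MitoSOX for 30 minutes at 37°C, rinse gently and measure at 510/580 nm. After blank subtraction, each value gets divided by its unstimulated counterpart of the same genotype and glycine status. With independent experiments as replicates, the interaction in a two-way ANOVA tests whether glycine changes the genotype gap.

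This approach hasn't been widely tested, so I'll check that cell counts are similar, that glycine doesn't shift resting fluorescence, and that 20 µM MitoTEMPO given an hour before stimulation blunts the response. I'll also look for nuclear staining, because protected cells can still be leaky and have depolarized mitochondria. Any detachment or apoptosis will remain uncorrected.

If normal cells read higher only when protected, I can argue that lysis concealed a gasdermin D contribution, though not that the protein attacks mitochondria directly. If they still match with LDH equalized, a large contribution at that time is less likely.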